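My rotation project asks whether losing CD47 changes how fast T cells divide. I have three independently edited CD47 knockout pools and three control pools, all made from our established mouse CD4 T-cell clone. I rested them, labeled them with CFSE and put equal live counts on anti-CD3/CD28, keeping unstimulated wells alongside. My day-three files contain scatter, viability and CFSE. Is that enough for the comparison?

Yes, those channels are enough. Lineage stains matter when T cells are negatively selected from CD47-deficient spleens, where extra immature NK cells escape depletion and later divide in culture. Your pools all descend from one T-cell clone, so that source of unequal mixtures is absent. Gate live single cells, set the undivided CFSE peak using each pool's unstimulated well, and calculate the fraction with diluted dye. Compare knockout with control, treating each independently edited pool as one replicate, and state that the conclusion applies to this clone.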